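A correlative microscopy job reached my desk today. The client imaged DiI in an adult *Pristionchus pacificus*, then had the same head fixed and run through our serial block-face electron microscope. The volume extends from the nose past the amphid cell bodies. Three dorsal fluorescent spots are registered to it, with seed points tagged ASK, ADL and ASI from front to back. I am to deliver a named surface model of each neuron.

Trace each seed's axon before accepting its tag: that is my rule for this job. The tags follow *C. elegans*, but a matching arrangement of dye spots need not contain matching neurons. Here the likely order is ADF, ASK, ADL, because putative ADF takes up DiI and ASI does not. Higher resolution will not repair a name inherited from the overlay.

I will replace the tags with numbers and look for the axon that stays out of the amphid commissure, meets the nerve ring laterally and splits dorsally and ventrally. That is ADL, and I expect it from seed three. Seed two would then be ASK, and seed one ADF.

Only afterward will I follow the dendrites. Seed one should lead to a large, irregular swelling roughly 14 µm from the nose, bearing two cilia, so I must not prune one as a merge error. The others should have one apiece.

Putative AWA also has two cilia, and channel positions can differ between sides, so I need continuous traces. I will deliver the names as provisional homologies.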